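**When systemic mecamylamine does nothing**

When you test whether optogenetically evoked dopamine depends on nicotinic receptors, systemic injection and local infusion of a blocker can give different answers. In the dorsomedial striatum of awake mice, intraperitoneal mecamylamine at 10 mg/kg leaves dopamine evoked from frontal cortical terminals essentially intact 30 minutes later, while cutting visually evoked dopamine by more than half. Infusion at the recording site removes about 60% of the same optogenetic response. Injection alone would lead you to call that response non-nicotinic, probably wrongly, even though your sensory positive control worked.

**Why injection and infusion might disagree**

The protocols differ in dose, delay and handling as well as route, and the cause of the gap is unsettled. One possibility is that injection gives a partial block that strong optogenetic drive overcomes. Alternatively, the response could be non-nicotinic, with the concentrated infusate acting off target. That seems less likely, as nicotinic blockade abolishes dopamine evoked from these terminals in slices, although slices lack the midbrain route that probably contributes in vivo.

**Infusing at the recording site**

Copy this protocol before varying its parts.

1. Use an optofluid cannula, which combines an optical fiber with a drug channel, to stimulate, record and infuse at one site.
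2. Record 7.5 minutes of baseline, stimulating every 30 seconds. For ChrimsonR, use one, three or ten 10 ms pulses of 625 nm light at 5.5 mW, with trains at 20 Hz.
3. Start infusing mecamylamine at 2 µg/µL and 0.06 µL/min, and let it flow for about 10 minutes before recording again.
4. Compare with matching saline infusions in the same mice.

Expect about 40% of the response to remain at each pulse number.

To check specificity, try infusing a chemically unrelated nicotinic blocker, such as DHβE. A drop beyond saline with both drugs points to a nicotinic component, whereas a drop only with mecamylamine leaves off-target action open. If the infusion reduces visually evoked dopamine but spares your optogenetic response, the drug arrived, but the block could still be partial.

**Other circuits, and when injection is enough**

Don't assume that this pattern carries over to other inputs, other striatal regions or weaker stimulation. Injection at 10 mg/kg is enough to detect the drug sensitivity of visually evoked dopamine in dorsomedial striatum, though it cannot show where the drug acts. It is also the right test when your question is what a systemic dose does.

If your question is whether optogenetically evoked dopamine needs nicotinic receptors, infuse at the recording site before accepting a systemic negative.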